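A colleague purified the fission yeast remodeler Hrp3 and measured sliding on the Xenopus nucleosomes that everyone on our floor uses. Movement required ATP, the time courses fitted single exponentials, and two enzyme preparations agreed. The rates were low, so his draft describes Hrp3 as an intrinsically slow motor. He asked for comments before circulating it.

The word "intrinsically" needs another experiment, because the enzyme has only been offered vertebrate histones. That kind of mismatch slows budding yeast INO80 by tens of fold while leaving its regulation by flanking DNA intact. Clean, reproducible curves cannot exclude it. The evidence comes from one remodeler on an artificial positioning sequence, however, so the effect on Hrp3 has to be measured.

He should make a small batch of nucleosomes with all four fission yeast histones on his current DNA. He should run both substrates together, starting with 40 nM enzyme and 10 nM nucleosomes and confirming saturation. If either finishes too quickly to sample, both should be cooled. Each curve is then fitted to y = p + (y0 − p)exp(−kt), where the remodeled fraction rises from y0 to p with rate constant k.

Similar rates would support his description. If they differ, he should adopt the matched substrate and swap histones separately to locate the effect. Frog H4 is acceptable for INO80, but needs its own check here.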